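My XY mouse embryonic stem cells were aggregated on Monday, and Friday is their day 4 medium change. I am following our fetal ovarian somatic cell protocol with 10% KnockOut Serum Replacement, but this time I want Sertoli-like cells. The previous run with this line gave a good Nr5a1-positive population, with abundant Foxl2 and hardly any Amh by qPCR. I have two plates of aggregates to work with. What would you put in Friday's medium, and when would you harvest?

Add 20 μM IWR1 on Friday, keeping BMP4 at 20 ng/mL and FGF9 at 2 ng/mL, and stay with your 10% serum replacement. An XY genotype alone does not overcome this protocol's ovarian bias, but inhibiting WNT redirects the cells. Withdrawing BMP4 may seem logical because it promotes ovarian fate in embryos, yet that change is untested, and functional Sertoli-like cells form without it being removed. Harvest around Tuesday, day 8. Reserve some wells without IWR1, and confirm that treated Nr5a1-positive cells have gained Amh and lost Foxl2 relative to them.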